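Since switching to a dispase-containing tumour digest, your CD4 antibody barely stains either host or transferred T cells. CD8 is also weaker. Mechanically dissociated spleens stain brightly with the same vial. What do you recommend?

I'd drop the dispase. It cleaves CD4 and CD8, and your bright spleens show that the antibody is fine. Go back to your previous digest, or use collagenase IV or D at about 1 mg/ml with 50–100 µg/ml DNase I for 30 minutes at 37°C. Mince finely to preserve yield, then wash promptly in cold buffer containing serum and EDTA. Check any replacement blend, because Liberase DL and DH also contain dispase.

To confirm it in an afternoon, split a spleen suspension between the dispase mix, the replacement and enzyme-free medium, incubate them identically, and compare CD4 and CD8 brightness. Loss with dispase alone settles it. If the replacement also dims staining, shorten the digest or use a purer collagenase, since crude lots carry other proteases.

If you need dispase for another population, divide each tumour and process the T cell portion separately. Soft tumours often need only mechanical dissociation. Another antibody clone may work, but test it on digested spleen first, as extra antibody won't restore a cleaved epitope. Overnight resting allows re-expression, at the cost of altered counts and phenotype.

For samples already acquired, an intact congenic marker can still identify transferred cells. Avoid treating CD8-negative T cells as CD4s, because stripped CD8 cells will fall there too, and check the rest of your panel in the spleen test.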